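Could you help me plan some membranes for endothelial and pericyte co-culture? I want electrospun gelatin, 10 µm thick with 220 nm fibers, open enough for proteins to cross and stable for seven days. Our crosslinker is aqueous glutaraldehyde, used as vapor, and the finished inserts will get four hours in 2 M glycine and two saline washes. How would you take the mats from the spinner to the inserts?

Aldehyde toxicity is the usual concern, but your quench and washes already address it.

I would think instead about what travels with the crosslinker. When a vapor carries a solvent for the thing being fixed, delicate features can slump before enough bonds form to hold them. Your chamber will be very humid, so bare gelatin may swell and fuse, closing the routes by which your two cell types should communicate.

Give the gelatin a much thicker underlayer of polyvinylpyrrolidone (PVP) fibers and crosslink the two together. The PVP turns into a film, apparently soaking up moisture, while the gelatin above keeps its shape and diameter.

Spin about 175 µm from 10% w/v PVP (1.3 MDa) in ethanol, then spin the gelatin directly onto it and store the stack in a desiccator. In a fume hood, enclose it over 25% glutaraldehyde for 90 minutes at room temperature. Clamp it dry, gelatin on the seeding side, without bending the brittle backing. Immerse it to dissolve the PVP, then quench. Include a gelatin-only mat the first time, because the size of the benefit isn't known.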